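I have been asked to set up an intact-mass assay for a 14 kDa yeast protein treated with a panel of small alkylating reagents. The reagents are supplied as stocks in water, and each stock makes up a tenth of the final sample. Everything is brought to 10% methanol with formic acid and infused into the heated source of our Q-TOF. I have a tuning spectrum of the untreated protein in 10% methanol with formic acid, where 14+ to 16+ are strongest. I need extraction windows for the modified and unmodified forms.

My first question is whether the stocks bring in a solvent that the tuning solution lacked. A tenth of the volume would matter if it were DMSO, because roughly 5–15% can lower the charge of even an acid-unfolded protein, by two or three charges at the upper end. Labs disagree about that effect, so I would have to check it with a matched control.

These stocks are aqueous, though, and the methanol and acid end up the same as in the tuning solution. There is no change of solvent to allow for, and I can use the spectrum I already have.

I will keep 14+, 15+ and 16+ and calculate each window from m/z = M/z + 1.007, where M is the average mass and z is the charge. For each product, I will add the reagent's mass increment to M. Then I will sum the three states for each form and report the modified fraction. The usual untreated sample at the start of the batch will confirm that the instrument is behaving.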